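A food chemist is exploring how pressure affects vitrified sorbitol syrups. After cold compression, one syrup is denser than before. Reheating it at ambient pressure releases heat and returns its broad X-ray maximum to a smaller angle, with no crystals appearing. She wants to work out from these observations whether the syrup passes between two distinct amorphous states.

Declaring two states now could mistake relaxation for polyamorphism. Compression stores enthalpy and tightens packing, so either process yields heat and a halo shift. Two distinct glasses, however, should soften at different temperatures, whereas one relaxing glass should keep one large glass transition, like concentrated syrup. Therefore, scan pressure-annealed material just past its exotherm, anneal, cool and rescan. Because either product may show a large transition, the deciding evidence is whether a separate, lower one appears in the first scan. Experience differs between laboratories, so check that stepwise diffraction agrees, with coexisting halos supporting two states.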